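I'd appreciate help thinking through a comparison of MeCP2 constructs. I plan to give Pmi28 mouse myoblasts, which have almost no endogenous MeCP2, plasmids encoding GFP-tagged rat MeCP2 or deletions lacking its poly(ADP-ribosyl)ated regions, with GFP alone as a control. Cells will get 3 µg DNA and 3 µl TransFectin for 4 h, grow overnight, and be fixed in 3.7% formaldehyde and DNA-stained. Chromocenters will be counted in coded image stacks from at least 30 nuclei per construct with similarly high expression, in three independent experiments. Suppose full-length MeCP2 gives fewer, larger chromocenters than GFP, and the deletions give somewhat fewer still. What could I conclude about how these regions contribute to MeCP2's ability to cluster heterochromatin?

Chromocenters become fewer and larger as they merge, so the drop from GFP to full-length MeCP2 shows that your assay detects MeCP2-driven clustering. A further drop with the deletions means that they cluster heterochromatin somewhat more effectively, provided the difference holds across the three experiments.

Clustering rises with MeCP2 dose, and one might wonder whether transfection pushes the protein beyond natural levels. However, neurons themselves contain a great deal of MeCP2, approaching the abundance of nucleosomes, and you are comparing constructs at similarly high expression in the same cells. Dose could explain the difference if the deletions were more abundant, which your matching addresses. A shared excess would more likely compress the difference by driving every construct towards maximal clustering. It therefore doesn't undermine a comparison of what these proteins can do.

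The direction also makes chemical sense. Poly(ADP-ribose) is bulky and negatively charged, so it could weaken the binding of a basic protein to chromatin, and removing the regions that carry it would relieve that restraint. A deletion removes the amino acids along with the modification, so this remains the suggested mechanism.

You could conclude that the deleted regions are not required for heterochromatin clustering in these cells and that their presence modestly restrains it, consistent with poly(ADP-ribosyl)ation dampening MeCP2's clustering activity.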